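A hasty reader would say that two strains anchor a protein equally well in membrane rafts if it resists cold detergent in both. Yet even feeble anchoring survives the cold, and warmth releases everything. The difference emerges in between, near 20°C.

Normal-looking protein import into yeast peroxisomes can deceive too. Spare carrier molecules keep cargo moving in a transport mutant, which falters when their supply is cut. Both tests leave too much slack to reveal partial damage.

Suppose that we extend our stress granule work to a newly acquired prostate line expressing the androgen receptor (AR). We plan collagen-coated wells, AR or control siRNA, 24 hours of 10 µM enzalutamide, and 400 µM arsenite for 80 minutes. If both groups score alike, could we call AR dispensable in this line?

One undemanding test cannot establish that a part is unneeded, because a reduced capacity may still fill the readout. Abundant arsenite here corresponds to abundant carrier, and could make a useful receptor seem idle.

In the characterised prostate line, enzalutamide permits granules at about 20 µM arsenite, which induces none alone. Knockdown only delays them, and the effect is lost above 100 µM, probably overridden by general stress. The new line needs its own calibration before any verdict.

1. Give control-siRNA cells 0, 10, 20, 50 and 100 µM arsenite for 60 minutes, with and without enzalutamide.
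2. Choose the lowest dose giving clear granules with enzalutamide while vehicle wells stay at background.
3. Compare knockdown and control under that combination at 30, 60 and 75 minutes.
4. Look for a gap at 30–60 minutes that then closes, shifting the times if controls assemble faster or slower.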